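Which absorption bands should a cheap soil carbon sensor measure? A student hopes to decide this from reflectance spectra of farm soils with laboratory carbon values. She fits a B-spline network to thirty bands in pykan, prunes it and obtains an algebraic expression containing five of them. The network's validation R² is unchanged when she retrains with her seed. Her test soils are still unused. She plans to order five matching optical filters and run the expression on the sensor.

Question 1. Why is the order premature?

The steady R² describes only the network. Symbolic conversion can choose different functions on identical reruns, so her expression may misrepresent the network and which bands matter.

Question 2. What should she do first?

She should try about ten seeds and repeat at least three, her favourite and worst included, about six times each, within and across sessions. Every run needs a full calibration pass just before conversion, then roughly 200 joint refitting steps without sparsity penalties. She should confirm that the networks repeat and keep every expression. Alternatively, training with power or Chebyshev edges removes conversion altogether.

Question 3. Which expression should guide the purchase?

It should be accurate and faithful on validation soils. Fidelity is 1 − Σ(e − n)²/Σ(n − mean(n))², comparing expression predictions e with network predictions n. Values under about 0.5 count as failures, although this thinly supported limit detects only collapses. She should compare bands among survivors, tally failures within and between seeds, and fix her choice before testing it and buying filters.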